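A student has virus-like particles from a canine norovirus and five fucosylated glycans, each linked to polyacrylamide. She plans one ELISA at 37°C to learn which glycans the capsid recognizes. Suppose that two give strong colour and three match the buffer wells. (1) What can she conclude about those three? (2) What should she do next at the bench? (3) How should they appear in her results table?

(1) She can conclude only that she detected no binding under those conditions. Canine norovirus particles can miss a glycan on polyacrylamide yet bind it on human serum albumin. In a few experiments, they also bind weakly at 4°C to glycans negative at 37°C.

(2) She should screen on both carriers, retest negatives at 4°C, and cross-check the pattern on phenotyped saliva.

(3) She should list each hit with its carrier and temperature, and each remaining blank as "no binding detected on albumin or polyacrylamide conjugates at 37°C or 4°C."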